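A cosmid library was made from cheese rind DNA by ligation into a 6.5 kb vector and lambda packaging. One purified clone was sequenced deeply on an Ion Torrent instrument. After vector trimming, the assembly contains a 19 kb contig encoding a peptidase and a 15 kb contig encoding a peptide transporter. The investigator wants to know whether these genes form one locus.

Start with ligation, which can close a circle containing vector, one fragment, another vector and an unrelated fragment. Packaging selects for total length, roughly 38 to 52 kb. Here, one backbone gives 34 + 6.5 = 40.5 kb and two give 47 kb, so both pass. Assembly merges identical backbones, and trimming leaves two contigs, just as an interrupted insert would.

It follows that these genes could come from different microbes. Before claiming one locus, assemble the circle from long reads with vector retained, requiring reads across each whole backbone into both unique flanks.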